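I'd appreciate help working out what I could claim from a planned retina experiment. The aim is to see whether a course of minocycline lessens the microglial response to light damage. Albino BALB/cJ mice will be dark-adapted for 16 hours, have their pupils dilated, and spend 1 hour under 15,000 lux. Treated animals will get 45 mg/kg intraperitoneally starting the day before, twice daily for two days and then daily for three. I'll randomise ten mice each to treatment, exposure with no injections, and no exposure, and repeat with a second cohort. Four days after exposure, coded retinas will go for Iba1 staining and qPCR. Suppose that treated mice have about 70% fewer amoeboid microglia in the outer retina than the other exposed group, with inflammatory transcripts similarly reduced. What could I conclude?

The first thing to weigh is that your treated mice receive seven injections while the exposed controls receive none. Handling raises corticosterone, and glucocorticoids and some preconditioning stresses can protect photoreceptors and dampen inflammation. To explain your result, though, brief injections would have to remove most of the response to a severe insult. An hour at 15,000 lux in dark-adapted, dilated albino mice is a strong stimulus, and vehicle-injected animals ordinarily still develop marked degeneration and microglial activation in such models. Both exposed groups also share the stresses of dark adaptation, eye drops and the exposure itself. Injection stress might shift the effect size modestly, but it is an unlikely source of a 70% reduction, particularly for a drug with established anti-inflammatory activity. Giving vehicle to the exposed controls would remove the question at little cost.

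The second consideration is where the drug acts. Microglia enter the outer retina in response to dying photoreceptors, and minocycline can inhibit cell death as well as microglial activation. Since dosing starts before exposure, some of the reduction could well follow from there being less damage to respond to. That limits a claim about mechanism, but your stated aim is whether the course lessens the response, which holds by either route. Outer nuclear layer thickness would be a useful companion measurement, although it would not settle which effect came first.

If both cohorts show that result, you could reasonably conclude that this minocycline regimen, begun before exposure, substantially reduces the outer retinal microglial response and inflammatory gene expression four days after light damage. Report that the comparator was uninjected, and bear in mind that Iba1 also labels recruited macrophages. Direct action on microglia, lasting preservation of vision and benefit from treatment started after injury would each need further experiments.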